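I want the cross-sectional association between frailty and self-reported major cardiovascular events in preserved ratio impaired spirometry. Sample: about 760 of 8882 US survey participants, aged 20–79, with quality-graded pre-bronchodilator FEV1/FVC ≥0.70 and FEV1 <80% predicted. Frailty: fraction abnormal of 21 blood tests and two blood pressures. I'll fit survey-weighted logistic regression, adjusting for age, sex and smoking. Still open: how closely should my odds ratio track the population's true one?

If your odds ratio turned out wrong despite clean diagnostics, I would first look at who entered the sample. Fixed spirometry cut-offs classify people somewhat differently across ages than lower limits of normal do. However, those cut-offs define your target population, and you adjust for age. Distortion would require the frailty association to differ sharply among borderline participants, which seems unlikely. A lower-limit-of-normal reanalysis would show how well the result carries over to that definition.

The step your checks cannot see is who never provided acceptable spirometry or complete bloods. Recent cardiovascular events can exclude people from testing, frail people fail it more often, and standard survey weights don't fully repair this. Selection must depend jointly on frailty and events to shift the odds ratio, though. Losing an extra tenth of frail participants with events would lower it by about a tenth, which is small beside your sampling error.

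For that error, suppose roughly 10 to 15 percent report an event, giving 75 to 115 cases, with a design effect of 1.5 to 2. Your 95% interval would then span roughly a factor of 1.3 to 1.4 either way per standard deviation of frailty, or 1.7 to 2 for a frail versus non-frail split.

Your estimate should therefore track the population's adjusted cross-sectional association to about that precision, with no large bias expected. Keep frailty continuous, analyse the 760 as a subpopulation within the full survey design, and describe the result as an association with self-reported event history.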